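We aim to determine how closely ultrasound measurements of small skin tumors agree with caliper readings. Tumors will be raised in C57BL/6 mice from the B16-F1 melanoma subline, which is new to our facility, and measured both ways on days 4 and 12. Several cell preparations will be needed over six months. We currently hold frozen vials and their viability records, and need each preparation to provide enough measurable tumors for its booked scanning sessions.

Preparations will be judged chiefly on their growth history. In the related B16F10 line, crowding produces dendritic cells that pellet black and make poorer tumors than pale cells. Dye exclusion misses this change because the cells remain alive.

1. **Expansion.** Cultures in DMEM with 10% serum will first be split at 50–60% confluence and used after three to five passages. Every passage must stay below 80%. We will measure growth rate and meet demand by adding dishes.
2. **Appearance.** Each pellet will be photographed beside one from a sparse culture of the same stock in the same medium. Dendritic cells and dark medium will be logged. A culture that has overgrown and blackened will be restarted from a frozen vial regardless of viability. Paleness will not count against a preparation.
3. **Calibration.** Support for the color rule is limited, and pigmentation depends on subline and medium. We will relate shade to tumor diameter, treating each preparation as one observation, before making color alone grounds for rejection. An association would not show that pigment is responsible, because density changes with it.
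4. **Hosts.** Mice will be seven to nine weeks old. Gray or black shaved skin will disqualify an animal, as active hair growth makes leakage more likely.
5. **Implantation.** Suspensions must be at least 95% viable, kept on ice, and injected within one hour at 2 × 10^5 viable cells per mouse. Intradermal placement will be confirmed by a bleb that travels with the skin.
6. **Early review.** Provisional day 4 targets, borrowed from B16F10, are typical diameters of 2–4 mm and over 90% of animals above 2 mm. Shortfalls will prompt checks of color, density, cell counts, viability, and depth. The exclusion threshold, provisionally 2 mm, will be fixed before enrollment.
7. **Agreement.** We will report mean differences and limits of agreement for each day. Planning will allow for day 12 diameters of around 5–15 mm until we have B16-F1 values.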